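In bulk-contrast small-angle neutron scattering (SANS) of bicontinuous microemulsions made with di-rhamnolipid, a surfactant with a bulky hydrogenous sugar headgroup, even a good Porod fit gives unusual numbers. The interfacial roughness t comes out at half or less of the values usual for ethoxylate surfactants, and the interfacial area per volume, S/V, is roughly 10–50% higher than conventional geometry implies for the domain size. Without salt at pH 8, where the surfactant is fully charged, a broad shoulder replaces the Porod region altogether. Fit quality alone therefore cannot justify reading t and S/V as true properties of the film.

The usual high-q model, I = Kq⁻⁴exp(−q²t²), assumes one blurred step in scattering length density between D₂O and oil. Hydrated headgroups may form a third level, adding a film-like q⁻² term that offsets the damping, lowering t and raising S/V. Alternatively, these films may really differ from the ethoxylate benchmarks. The shoulder's origin is unknown, and correcting for multiple scattering does not remove it.

1. Fit the correlation peak separately with the Teubner–Strey model to obtain the period d (twice the domain size) and correlation length ξ. Multiple scattering lowers ξ in strongly scattering samples, such as salt-free ones, so correct for it there.

2. Fit K and t to the background-subtracted high-q data. Calculate S/V = πφ(1−φ)K/Q, where Q is the scattering invariant and φ is the oil fraction of the oil-plus-water volume.

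3. Plot q⁴exp(q²t²)I against q to see whether a plateau follows the peak. At pH 8, traces of the shoulder remain at the highest q even with 1–10 wt% KCl in the water. At pH 6 with 3 wt% KCl there is a plateau, yet t stays low and S/V somewhat high.

4. As a check, compare your Porod S/V with 14φ(1−φ)/d, a rough estimate whose prefactor comes from ethoxylate microemulsions. An excess beyond your fit and background uncertainty shows that your sample shares the discrepancy, without proving which estimate is right.

5. As a first response, label S/V and t as apparent, and withhold them where a shoulder spans the high-q region. This guards against overinterpretation but does not recover the true values. Do not take a small t as evidence of a sharp interface.

This behaviour is known for technical-grade di-rhamnolipid with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C. Its extent among other sugar surfactants, oils and oil fractions isn't established, so do not assume they are exempt. Ordinary Porod analysis remains standard for ethoxylates with a clean plateau. With a bulky hydrogenous sugar headgroup, base your structural conclusions on d and ξ by default, and treat Porod S/V and t as apparent even when the fit looks good.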